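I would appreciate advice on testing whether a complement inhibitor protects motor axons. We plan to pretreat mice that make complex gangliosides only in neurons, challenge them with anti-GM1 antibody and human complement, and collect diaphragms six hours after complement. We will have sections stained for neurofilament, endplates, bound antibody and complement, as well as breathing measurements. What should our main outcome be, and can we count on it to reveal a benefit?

Score each terminal blind by the shape of its neurofilament, and make the percentage of normal terminals per animal your main outcome. At six hours in this model, neurofilament often lies in stained fragments over the endplate. Software that measures signal can then miss real protection altogether. The likeliest reason is that the fragments keep enough signal to look intact, although an actual decline masked by variable staining, thresholds or small groups has not been excluded.

1. Settle the definitions in advance to limit subjectivity. A normal terminal has distinct, continuous branches, and an abnormal one has fragmented or absent staining.
2. Choose endplates with only the bungarotoxin channel showing. At least 100 per animal is workable, although that number has not been shown to be best.
3. Classify them without knowing the treatment. Even a brilliantly stained terminal is abnormal if it is fragmented.
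4. Divide each animal's normal count by its total and multiply by 100. Use animals as replicates.
5. Verify comparable antibody exposure, and interpret the scores with breathing and complement deposition, measuring the latter by intensity. If these point to injury despite steady neurofilament signal, do not call the axons intact without examining shape.

Can you count on it? Shape scoring does detect protection by C1q blockade in diaphragm sections from this strain at six hours. It cannot guarantee that your inhibitor works, and its advantage at other times, doses or with other neurofilament antibodies is unsettled.

If you would prefer software, first stain and image injured and uninjured muscle together without saturation. Sort terminals blind into normal, fragmented and absent, then measure the same ones automatically. Correct your preparation or criteria if uninjured terminals often look broken. Keep the software only if it clearly distinguishes both fragmented and absent terminals from normal ones. Otherwise, base your conclusion on the shape scores.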